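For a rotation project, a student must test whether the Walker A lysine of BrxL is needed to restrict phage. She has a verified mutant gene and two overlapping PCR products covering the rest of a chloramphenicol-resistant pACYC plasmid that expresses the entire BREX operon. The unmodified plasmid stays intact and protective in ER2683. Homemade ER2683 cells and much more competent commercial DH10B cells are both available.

**Which cells should receive her Gibson reaction, and why?**

She should transform ER2683 directly, select on 25 µg/mL chloramphenicol and keep her stocks in it. Known tolerance outweighs colony yield. A working defence system may burden a cloning strain enough that only inactivated copies are recovered, and neither high competence nor recA deficiency rules this out.

**Suppose she uses DH10B and each clone has a different disabling mutation. What should she do next?**

She should switch hosts before screening further or calling the substitution toxic. Evidence on which strains tolerate which systems is sparse, so a parallel wild-type assembly is a useful check. If that also comes back damaged, the host is the likely cause.

**When can she attribute lost protection to the lysine substitution?**

She first needs whole-plasmid sequences from several colonies, since a distant defect could give the same phenotype. She then assays an intact mutant beside wild type, empty vector and a brxL deletion, using at least three biological replicates. Fold protection equals the titre on empty vector divided by the titre on the test strain.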